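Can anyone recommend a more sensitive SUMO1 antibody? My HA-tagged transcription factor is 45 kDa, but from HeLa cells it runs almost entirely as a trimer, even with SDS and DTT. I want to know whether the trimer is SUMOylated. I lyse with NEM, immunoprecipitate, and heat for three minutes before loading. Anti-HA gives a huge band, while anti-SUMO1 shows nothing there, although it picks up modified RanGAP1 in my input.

Break the trimer into monomers with a long incubation in reducing 2× SDS loading buffer, and then probe those. Your antibody evidently works, but a complex that holds together in SDS may deny it access on the blot. Bright HA staining only tells you that HA is reachable.

Keep the NEM and make five equal portions of beads. Treat one as you do now, and give the others 5, 15, 30 or 60 minutes at 95°C. Those times are just starting guesses, so lower the temperature and wait longer if the protein clumps or degrades. On the HA blot, find the shortest treatment that leaves hardly any trimer and clearly builds up the monomer.

Run it next to your three-minute sample and probe for both HA and SUMO1. One SUMO should put your protein around 60–65 kDa. If a band appears there with both antibodies, check that SUMO protease removes it. Keep the RanGAP1 control so that you can interpret a blank.

The evidence for masking is slim and comes from kinases, so let those paired lanes tell you whether it applies.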